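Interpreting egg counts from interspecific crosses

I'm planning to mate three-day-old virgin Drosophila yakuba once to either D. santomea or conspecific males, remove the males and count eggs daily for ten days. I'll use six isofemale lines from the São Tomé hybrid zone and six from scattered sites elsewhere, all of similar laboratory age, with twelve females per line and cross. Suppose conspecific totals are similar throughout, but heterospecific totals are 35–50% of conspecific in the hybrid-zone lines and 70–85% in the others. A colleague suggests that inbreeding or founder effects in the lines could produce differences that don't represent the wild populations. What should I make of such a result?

I'll start with what an egg count responds to. It reflects a female's capacity to make eggs and how strongly, and for how long, stored sperm and seminal fluid stimulate her to lay. If hybrid-zone females had no special response to D. santomea ejaculates, I'd expect similar heterospecific-to-conspecific ratios in both groups, even if those ratios were below one.

Could inbreeding create the gap instead? General inbreeding depression should lower conspecific totals too, and those are similar throughout. Founder effects could make an individual line unusual in its response to foreign males, but they would have to push six separately founded lines the same way, beyond the whole range of the other six. With lines as the units, such complete separation would arise by chance roughly once in 460 tries, counting either direction. Similar laboratory ages also remove the obvious source of a systematic culture difference. I don't find that explanation persuasive.

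I also wonder about unfertilised eggs, since females lay some without usable sperm. Those make the count an imperfect measure of hybrid offspring, but they would tend to cushion a fall in laying. To create this pattern, the other lines would need to lay many more unfertilised eggs specifically after heterospecific mating, which would itself be a geographic difference in the response to those males. Scoring hatch would refine the mechanism. Because every female has mated once, refusal to mate can't explain the totals.

I'd read this as a real population difference: hybrid-zone females show stronger postmating, prezygotic isolation from D. santomea, with laying reduced by 50–65% compared with 15–30% elsewhere. Given that hybrid sons are sterile, this is the pattern expected from reinforcement, although the counts alone don't prove that selective history or distinguish faster sperm loss from weaker stimulation of laying. Your colleague's concern doesn't undermine the result.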